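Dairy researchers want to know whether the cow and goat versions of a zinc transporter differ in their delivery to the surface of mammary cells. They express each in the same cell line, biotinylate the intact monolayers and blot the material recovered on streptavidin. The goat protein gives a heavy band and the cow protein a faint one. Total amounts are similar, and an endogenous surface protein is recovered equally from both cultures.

**1. How do these bands arise?**

Sulfo-NHS biotin attaches to accessible extracellular amines, mainly lysines, so recovery depends on both delivery and reactivity. The cow protein could be abundant at the surface yet poorly labeled. Equal recovery of another protein cannot exclude this.

**2. What would make the comparison trustworthy?**

Both predicted structures should retain the same exposed lysines after excluding buried, salt-bridged and membrane-hugging ones. For each species separately, a known surface-localized version must also label much more strongly than an ER-retained version.

**3. What should be done if those conditions fail?**

Coexpress mCherry-tagged transporters and controls with a plasma membrane marker. Image blindly chosen cells confocally, with uniform settings and threshold rules, and calculate for each:

Manders coefficient = marker intensity where both channels exceed threshold ÷ total marker intensity above threshold.

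Compare means over independent transfections. Only large gaps are interpretable, and overlap alone cannot demonstrate insertion. Corroborate by blotting plasma membrane fractions, using Na/K-ATPase for normalization, the retained version as background and an ER marker to reveal contamination.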